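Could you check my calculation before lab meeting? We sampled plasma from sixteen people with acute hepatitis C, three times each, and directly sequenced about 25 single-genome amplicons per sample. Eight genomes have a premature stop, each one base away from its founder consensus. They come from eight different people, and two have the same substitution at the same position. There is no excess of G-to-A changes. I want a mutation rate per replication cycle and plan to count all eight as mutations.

Go ahead with eight. Counting genomes inflates the rate when one defective genome leaves several descendants in a host, so that the same stop is scored repeatedly. Each of your stops comes from a different person, so even the matching pair represents two events.

Add up the possible stop-creating substitutions over all scored genomes, including identical ones, to get T. Your rate is 3 × 8/T per nucleotide per cycle, assuming equally likely substitutions. Attach an exact Poisson interval. As usual, reverse transcription errors and inherited stops seen only once may leave it somewhat high.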